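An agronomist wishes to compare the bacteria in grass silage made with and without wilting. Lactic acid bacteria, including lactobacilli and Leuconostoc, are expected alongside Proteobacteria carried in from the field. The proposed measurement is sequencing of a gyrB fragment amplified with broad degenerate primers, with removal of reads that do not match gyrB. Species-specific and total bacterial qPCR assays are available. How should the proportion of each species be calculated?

Begin by adding parE sequences to the reference database, so that every read is identified by gene as well as species. In Firmicutes, parE resembles gyrB enough to be amplified with it, and in some lactic acid bacteria it is the major product. The proposed filter could therefore remove most of one species' reads and none of another's, tilting the silage profile towards organisms that yield little parE.

For each species, find the parE share, parE / (gyrB + parE). Where all shares are trivial, count gyrB alone. Where they are not, use:

abundance = (species' gyrB + parE reads) / (all gyrB + parE reads in the sample).

Do not divide by two for species with both products.

Whether this improves on gyrB alone has to be judged against controls, and certain parE-rich taxa remain underestimated even when summed. Multiply both sets of proportions by total bacterial load and compare each species with its qPCR value, distrusting any that remains severalfold adrift. Compare the wilted and unwilted silages on summed counts unless those agree less closely with qPCR.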